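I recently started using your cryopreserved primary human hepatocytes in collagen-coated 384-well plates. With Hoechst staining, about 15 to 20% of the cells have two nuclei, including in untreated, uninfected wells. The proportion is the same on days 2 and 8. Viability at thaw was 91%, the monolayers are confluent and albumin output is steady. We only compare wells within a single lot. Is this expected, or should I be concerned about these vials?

This is expected, and there is no reason to be concerned about the vials. Binucleate hepatocytes are a normal feature of adult human liver, and 15 to 20% is within the usual range, which varies with the donor and their age. The proportion is stable and the same in untreated wells, while your viability, confluence and albumin output all point to healthy cultures. Because you compare within one lot, it is also a shared baseline across your wells.

The only practical effect is on image analysis.

1. Counting nuclei will overestimate cell number by about 15 to 20%. That cancels out when you normalise to vehicle wells, so nuclear counts remain a good toxicity readout.
2. If you need true cell numbers, such as for the percentage of cells infected, divide the nuclear count by 1.15 to 1.20, or outline cells with phalloidin or a membrane stain.
3. Check that your size and intensity filters keep touching pairs and large, bright nuclei, since many normal hepatocyte nuclei are polyploid.

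Carry on with these vials, and note the baseline when you change lots, as another donor may differ.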